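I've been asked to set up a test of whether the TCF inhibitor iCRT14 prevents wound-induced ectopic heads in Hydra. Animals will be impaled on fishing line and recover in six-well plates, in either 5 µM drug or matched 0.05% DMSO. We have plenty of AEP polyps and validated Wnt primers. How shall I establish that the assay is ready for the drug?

Most people would ask about solvent effects, but the matched DMSO group covers those. I'm more concerned about what I accept as "ready", because my handiest measurement comes near the start of a process and my question concerns its end. Whenever further steps must follow, an early success includes cases that will never finish. In mice given donor faeces after antibiotics, the bacterial total looks restored well before the donor's community is established, and it recovers even without a donor.

Wnt expression could flatter my assay in that way. I'd see induction, add the drug, find no ectopic heads, and either credit the inhibitor wrongly or discover that my controls had none to lose. With AEP that is what I should expect. It induces Wnt genes just as Basel and 105 do, but only those two go on to make ectopic heads.

I'll therefore order Basel, cut off head and foot, and straight away pass the line across the middle of the column for twelve hours. The assay is ready when DMSO animals show ectopic tentacles on day four and impaled intact animals don't. Any aboral version needs one more step, probably because the regenerating oral end restores inhibition: after twelve hours of lengthwise threading, I must cut away the oral half in both treatment groups.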